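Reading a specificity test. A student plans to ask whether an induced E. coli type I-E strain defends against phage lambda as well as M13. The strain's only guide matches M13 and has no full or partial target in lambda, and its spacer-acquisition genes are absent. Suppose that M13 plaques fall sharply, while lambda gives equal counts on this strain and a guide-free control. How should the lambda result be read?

Equal plaque counts are misleading when a weakened system recognises the phage but acts too feebly to protect the lawn. A type I-E variant in that position can still restrict a plasmid carrying its target. Here, however, Cascade has no guide for lambda and the cell cannot acquire one, so there is no guide-directed attack for the plates to conceal.

The ordinary reading applies. Divide the lambda titre on the test strain by its titre on the control, report an efficiency of plating of about one, and conclude that this guide gives no defence against lambda.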